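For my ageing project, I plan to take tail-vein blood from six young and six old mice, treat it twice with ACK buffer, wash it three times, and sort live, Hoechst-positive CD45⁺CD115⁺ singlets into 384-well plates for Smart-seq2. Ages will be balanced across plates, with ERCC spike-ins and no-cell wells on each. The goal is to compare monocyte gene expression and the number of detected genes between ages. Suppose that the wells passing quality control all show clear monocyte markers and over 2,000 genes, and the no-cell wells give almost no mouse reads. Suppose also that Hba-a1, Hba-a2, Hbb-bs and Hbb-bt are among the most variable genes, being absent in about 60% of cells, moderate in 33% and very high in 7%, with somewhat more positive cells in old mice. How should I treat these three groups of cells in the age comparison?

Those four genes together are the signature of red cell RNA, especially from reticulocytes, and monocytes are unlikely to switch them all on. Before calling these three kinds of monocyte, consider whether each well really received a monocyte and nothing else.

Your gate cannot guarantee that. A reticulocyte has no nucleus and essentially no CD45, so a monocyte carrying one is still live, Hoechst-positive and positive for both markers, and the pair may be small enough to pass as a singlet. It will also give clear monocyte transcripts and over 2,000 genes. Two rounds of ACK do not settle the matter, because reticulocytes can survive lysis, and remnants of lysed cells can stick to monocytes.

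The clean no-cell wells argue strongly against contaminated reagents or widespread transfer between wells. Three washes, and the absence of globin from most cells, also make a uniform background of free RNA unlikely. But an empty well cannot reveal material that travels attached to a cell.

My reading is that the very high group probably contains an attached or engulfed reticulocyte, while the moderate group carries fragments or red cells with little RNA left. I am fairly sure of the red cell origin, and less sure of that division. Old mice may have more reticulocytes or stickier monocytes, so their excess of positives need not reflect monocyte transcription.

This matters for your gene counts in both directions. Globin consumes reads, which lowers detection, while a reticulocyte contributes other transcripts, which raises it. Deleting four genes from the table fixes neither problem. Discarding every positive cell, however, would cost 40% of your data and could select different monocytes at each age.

The useful question is whether old and young monocytes still differ when they carry the same amount of red cell material. That applies to the moderate group as well as the extreme one, since it makes up a third of your data, and even a small bias there could look like ageing if old mice contribute more of it. Fortunately, positives are only somewhat commoner in old mice, so there should be enough overlap to tell the two effects apart.

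I would retain all three groups, since every well has a clear monocyte identity, and treat absent, moderate and very high as levels of probable contamination. Set the boundaries from a combined score of the four genes, blind to age. Include that tier as a categorical covariate in both the differential expression and detected gene analyses, with mouse as a random effect so that you are comparing six animals with six. Then confirm that the main age effects look similar in the globin-free wells alone.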